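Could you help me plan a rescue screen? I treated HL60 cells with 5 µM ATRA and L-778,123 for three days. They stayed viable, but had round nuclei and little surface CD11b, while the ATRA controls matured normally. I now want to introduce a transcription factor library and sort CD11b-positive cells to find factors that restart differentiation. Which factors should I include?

First measure ITGAM, ITGB2 and JAML mRNAs on Day 3, because differentiation may need no restarting. Continuous L-778,123 suppresses surface CD11b and nuclear lobulation even while the granulocytic program runs. Induction well above untreated and inhibitor-only cultures, resembling your ATRA control, means that it is running. Confirm by washing out both agents at 24 hours in parallel cultures. Expect surface markers and respiratory burst to develop, with nuclei still round. Build the library only if transcript induction also fails in viable cells.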